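How much of a baseline belongs to the method? I've been reading about sensitive, slow calcium indicators, which report the firing of neurons. Strongly expressed in the mouse dentate gyrus, they make those neurons more excitable, possibly by buffering calcium, and can cause seizures.

Then there is MitoTracker Red, which can make mitochondria in living plants look longer than protein markers do, perhaps through altered membrane voltage. Stained batches agree because all share the bias. With either label, the controls are no longer native.

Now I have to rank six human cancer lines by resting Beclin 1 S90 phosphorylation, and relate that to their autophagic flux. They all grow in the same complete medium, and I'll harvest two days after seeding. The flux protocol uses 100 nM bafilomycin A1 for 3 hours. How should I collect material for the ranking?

Bafilomycin is my indicator, and resting phosphorylation is the native property it might disturb. If I used the blocked cultures, values would tend to read high, and unequal drug responses could reorder the lines.

The direction is a fact about this drug: our flux treatment induces phospho-S90 in fed cells. N-acetylcysteine prevents that, so the cause is probably oxidative. Fortunately, a blot needs no live probe, so I can simply leave the drug out. I'll grow paired dishes of each line, give one bafilomycin and one vehicle, and use their LC3-II difference for flux. The ranking will use phospho-S90 over total Beclin 1 from the vehicle dishes alone.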